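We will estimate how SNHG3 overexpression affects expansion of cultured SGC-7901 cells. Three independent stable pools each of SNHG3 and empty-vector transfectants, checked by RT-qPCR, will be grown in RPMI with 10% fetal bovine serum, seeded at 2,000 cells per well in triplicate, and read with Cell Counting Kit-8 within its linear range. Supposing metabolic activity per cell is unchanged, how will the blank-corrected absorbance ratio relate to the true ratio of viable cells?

If your ratio turned out wrong despite good controls, the fault would have to lie between the number of living cells and the colour in the well. CCK-8 measures reduction of WST-8 to a soluble formazan, so blank-corrected absorbance is approximately cell number multiplied by activity per cell, incubation time and an optical constant. The usual hidden failure is a change in activity per cell, which you have excluded by assumption. Saturation would compress the ratio towards one, but you are reading within the linear range. With matched volumes and incubation times, the remaining factors cancel.

You might also worry that a growth difference depends on plastic and 10% serum and would disappear in a tumour. That is possible, but it would matter only if you extended the claim to tumours. Your question concerns expansion in culture, and both groups experience the same conditions, so this cannot bias the relationship between absorbance and cell number.

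The other thing that RT-qPCR and blanks cannot see is the identity of the line. SGC-7901 is recognised as a HeLa-contaminated line, so check its STR profile before describing any effect as gastric cancer biology. That could change the label on your result considerably, but it would leave the measured ratio intact.

Under your assumptions, the blank-corrected absorbance ratio should equal the true ratio of viable cells, within ordinary pipetting and reading error. Subtract the medium-plus-reagent blank, average the triplicates for each pool, and compare the three SNHG3 pools with the three vector pools. A ratio of 1.4 would mean about 40% more viable cells at that time. With equal starting numbers, this is also the ratio of net expansion, reflecting division and death together.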